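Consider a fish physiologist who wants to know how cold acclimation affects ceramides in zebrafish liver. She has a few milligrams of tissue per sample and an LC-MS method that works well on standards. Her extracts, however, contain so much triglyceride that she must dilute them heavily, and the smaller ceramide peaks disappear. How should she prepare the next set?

Most people would wash out the fat using hexane against 95% methanol. Unfortunately, water sends ceramides, short and long, into the hexane too. Relative to anhydrous methanol, 5% water costs over half their signal, while 2% costs about a quarter and already removes most triglyceride. She should add deuterated ceramide before extraction, shake the dried extract with 2 mL of hexane and 1 mL of methanol containing 2% water, and keep the lower layer. Those estimates may not hold for fish, so she should first check both layers at 0%, 2% and 5% water.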